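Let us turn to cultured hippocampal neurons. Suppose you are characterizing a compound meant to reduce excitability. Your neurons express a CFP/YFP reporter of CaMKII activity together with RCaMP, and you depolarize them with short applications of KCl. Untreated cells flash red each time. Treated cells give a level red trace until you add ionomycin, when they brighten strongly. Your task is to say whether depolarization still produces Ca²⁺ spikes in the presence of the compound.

The usual approach is to read the answer off the red trace, but that trace can stay level through real spikes. Indicator occupancy at concentration C is roughly Cⁿ/(Kdⁿ + Cⁿ). Take n as 2 and imagine a rise from 50 to 150 nM. An early RCaMP, with a Kd near 1 μM, moves through about 2% of its range. YC-Nano50, with a Kd near 50 nM, moves through 40%. Ionomycin shows only that RCaMP can see a large rise.

So plan two sets of dishes. First, keep one with the CaMKII reporter and RCaMP. Second, prepare sister cultures with YC-Nano50 and RCaMP. These must lack the CaMKII reporter, because its cyan and yellow signals would mix with those of YC-Nano50.

Third, run both sets with and without the compound, using identical KCl pulses. Imposed pulses tell you when to expect a spike, whereas a drug may disrupt spontaneous activity. Apply the compound before the first pulse and restore it at each washout.

Fourth, record the background-subtracted yellow/cyan ratio and the red intensity, and normalize each to baseline. Both indicators must follow every pulse in untreated neurons.

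Fifth, let YC-Nano50 decide whether spikes occur in each condition. A spike must coincide with the pulse, reverse afterward, and exceed what a buffer exchange produces.

If YC-Nano50 alone responds, say that spikes persist, that RCaMP misses them, and that you measured this in parallel cells. If neither responds, make sure YC-Nano50 has room to rise from rest before saying that none were detectable.

Keep RCaMP for distinguishing larger rises, because YC-Nano50 saturates and buffers Ca²⁺, and similar peaks can conceal different amplitudes. Finally, the support for this approach is limited to uncalibrated traces with one drug in a beta cell line, so your untreated and buffer-only controls must establish that it works in neurons.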